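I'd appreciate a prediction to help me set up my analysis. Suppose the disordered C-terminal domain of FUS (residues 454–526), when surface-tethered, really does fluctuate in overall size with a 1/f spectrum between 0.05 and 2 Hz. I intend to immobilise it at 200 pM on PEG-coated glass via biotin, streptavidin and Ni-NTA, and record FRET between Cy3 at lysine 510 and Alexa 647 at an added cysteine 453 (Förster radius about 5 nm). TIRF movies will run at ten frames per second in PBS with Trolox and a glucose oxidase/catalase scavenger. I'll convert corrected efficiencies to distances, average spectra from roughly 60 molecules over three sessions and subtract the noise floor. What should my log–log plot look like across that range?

The signal starts as a change in separation across 57 residues. A disordered segment that long should span roughly 4–5 nm, close to your Förster radius, so size changes will register well. Each 100 ms frame averages away rapid chain motion but retains slow changes in mean size. Your distances will therefore be apparent ones, but for modest fluctuations the conversion is nearly linear, affecting amplitude much more than slope.

The molecule could drop out before you have recorded enough of it. Dyes bleach, Ni-NTA attachment is reversible, and glucose oxidase makes gluconic acid, which can eventually overwhelm PBS and weaken the tether. To spoil the 0.05 Hz end, these losses would have to limit traces to around one 20-second period. With fresh buffer and moderate illumination, a minute or more is realistic. Cut traces before bleaching, since a retained step adds spurious 1/f² power.

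Next, the camera leaves some fast signal behind. Your Nyquist frequency is 5 Hz, and frame averaging reduces power at 2 Hz by about 12%, partly offset by aliasing. That is only 0.06 log units against an expected fall of 1.6.

Finally, photon counting adds approximately white noise, which your subtraction removes on average. It would bend the result if the floor were misjudged by an amount comparable to the signal at 2 Hz. Real 1/f power remains even near 5 Hz, so fit a power law plus a constant instead of treating the highest bins as pure noise.

You should see an approximately straight line with a slope near −1, with power falling about 40-fold from 0.05 to 2 Hz. Expect the most uncertainty at the ends, from few cycles at low frequency and noise subtraction at high frequency, but no systematic plateau or knee.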